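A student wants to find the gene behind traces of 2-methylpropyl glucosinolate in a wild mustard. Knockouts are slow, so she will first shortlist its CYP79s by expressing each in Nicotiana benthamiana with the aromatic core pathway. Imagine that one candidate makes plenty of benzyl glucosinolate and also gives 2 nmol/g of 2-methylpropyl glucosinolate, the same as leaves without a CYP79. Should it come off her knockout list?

Question 1. Does a difference of zero rule this gene out?

No. With this pathway, background 2-methylpropyl glucosinolate disappears when CYP79A2 is added. Her candidate is plainly active, and it could have removed the background while making a similar amount itself. Subtracting could discard the very gene she is seeking.

Question 2. What can she report about its contribution?

The bounds are max(0, M − B) and M, where M is the candidate mean and B the no-CYP79 mean. That gives 0 to 2 nmol/g, ignoring sampling error and assuming no rise in host production, so the activity is unresolved. She should include CYP79A2, which does not use the precursor leucine, with identical downstream strains and doses. Her table should name the aromatic pathway and give unsubtracted readings for the candidate and both controls.

Question 3. How should she decide about the knockout?

She needs a direct assay, and the first to try is giving microsomes leucine alone. If the candidate produces the corresponding oxime, she should prioritise its knockout. If demonstrably active microsomes produce none, she should move it down the list.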